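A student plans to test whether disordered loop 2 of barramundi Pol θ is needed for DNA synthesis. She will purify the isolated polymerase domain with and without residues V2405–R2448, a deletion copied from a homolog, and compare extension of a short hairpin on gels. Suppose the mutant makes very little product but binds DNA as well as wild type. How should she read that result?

The result would show that something in the deleted segment matters, but it would not identify the loop body. This deletion also removes R2448, an arginine in the hinge that contacts the primer. Normal binding cannot distinguish the two losses, and another substrate would leave them just as entangled.

Separate them with two more constructs. The interior deletion ΔP2402–P2441 removes the body and spares the hinge. The add-back ΔV2405–M2447 differs from the original deletion only by restoring the arginine. Titrate all three deletions against wild type on the same hairpin. To test the side chain without shortening the protein, make R2448A with the loop intact.

In this enzyme, both hinge-sparing deletions retain roughly wild-type activity, whereas R2448A substantially lowers synthesis. The arginine may align the primer, although its removal could also strain the hinge.

Once her titrations show the rescue, she should attribute the defect to the boundary arginine and call the loop body dispensable for short-hairpin extension, leaving lesion bypass and end joining open.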